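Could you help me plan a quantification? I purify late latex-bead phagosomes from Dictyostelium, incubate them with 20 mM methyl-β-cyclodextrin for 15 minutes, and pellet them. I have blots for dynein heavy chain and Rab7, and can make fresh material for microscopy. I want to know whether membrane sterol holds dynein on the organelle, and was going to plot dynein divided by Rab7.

Use bead number as your denominator. On mammalian late phagosomes, this extraction removes about half the Rab7 and flotillin, while dynein stays attached and spreads out. Your ratio equals dynein retention divided by Rab7 retention, so an unchanged motor would read 1/0.5 = 2. Results vary between labs, and amoebae have different sterols, so establish both retentions yourself.

1. Match recovered samples by optical density at 600 nm against a bead standard curve. Blot a dose series within the linear range and plot each protein separately. Check sterol removal with filipin.
2. Immunostain dynein and trace at least 20 confocal circumferences per condition, blind. A steady mean with a smaller standard deviation along each trace suggests dispersal.
3. Score motile fraction and speed, treating motor-coated beads alongside to exclude direct inhibition. Transport can fail with every motor still present.
4. Before blaming dispersal for any failure, try a treatment that scatters clusters, such as purified lipophosphoglycan, and verify that it preserves sterol, Rab7 and dynein.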